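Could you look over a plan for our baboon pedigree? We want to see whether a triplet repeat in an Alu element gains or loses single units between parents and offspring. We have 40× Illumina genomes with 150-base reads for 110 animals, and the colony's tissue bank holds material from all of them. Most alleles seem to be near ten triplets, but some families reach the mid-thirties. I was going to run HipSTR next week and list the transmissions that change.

A read gives a direct repeat count only if it crosses the whole tract and anchors on both sides. Expect about (C/2) × (R − L − 2F)/R such reads per allele, where C is depth, R is read length, L includes the repeat and adjacent homopolymers, and F is the required flank. For 105 bases with 15-base flanks, that is two reads, before losses from ambiguous Alu sequence.

Standard callers can therefore get more than half of longer-allele carriers wrong. Evidence for that rate is narrow and may not transfer to baboons, but the read shortage does. HipSTR often returns just the shorter allele, which looks convincingly homozygous, so plan on long-read amplicons for every parent and offspring.

1. Assign SNP haplotypes from your genomes and choose informative families.
2. Request genomic DNA for every animal in those comparisons.
3. Run long-range PCR with primers in unique flanking sequence, and note the band sizes on a gel.
4. Purify the products and collect roughly 3,000 nanopore reads across the repeat per animal. That is a workable target, with no established minimum. Use a single basecalling model.
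5. Genotype with a long-read caller such as TRGT, holding the repeat boundaries constant.
6. Examine individual reads, particularly when calls conflict with bands or haplotypes. Two short alleles in an animal with a long-allele haplotype suggest dropout, though a rare recombinant is possible. PCR also stutters and favors shorter products.
7. Size a subset by capillary fragment analysis before reporting exact counts. Basecalling can shift counts by a couple of units at some repeats regardless of depth, and the offset for your locus and chemistry is unknown.

If you later want a short-read shortcut, first test it against validated amplicons in a few dozen animals enriched for longer alleles. Score exact agreement at both alleles, missed alleles, and signed error by length.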